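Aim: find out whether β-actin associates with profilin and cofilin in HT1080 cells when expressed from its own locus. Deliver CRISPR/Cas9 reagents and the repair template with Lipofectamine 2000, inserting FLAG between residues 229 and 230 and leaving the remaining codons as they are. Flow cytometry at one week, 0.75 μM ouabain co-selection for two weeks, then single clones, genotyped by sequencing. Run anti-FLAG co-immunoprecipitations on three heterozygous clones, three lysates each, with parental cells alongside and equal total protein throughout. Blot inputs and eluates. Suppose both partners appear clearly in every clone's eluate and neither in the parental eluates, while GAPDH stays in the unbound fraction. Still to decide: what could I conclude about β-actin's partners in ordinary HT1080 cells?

The main concern is whether the edited cells represent ordinary HT1080 cells. An insertion could lower output from the tagged allele, through less efficient expression or folding. However, each clone retains an unedited allele, γ-actin is also present, and actin synthesis is regulated by feedback. Even complete loss of the tagged allele's output would remove only roughly half of β-actin before compensation, and clear recovery of partners shows that tagged protein is being made. To change the answer, a shortage would have to create associations that are normally absent. Profilin and cofilin are abundant, established actin-binding proteins, so reduced expression might alter the amounts recovered but is very unlikely to create the binding.

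A second possibility is that the partners stick to the beads, antibody or tag. Their absence from parental eluates argues against binding to the beads or antibody, and unbound GAPDH argues against general carryover. An eight-residue tag is unlikely to recruit both proteins itself. Position 229/230 lies in subdomain 4, away from the main profilin and cofilin contacts around subdomains 1 and 3, and any structural disturbance would more plausibly weaken binding than produce it.

The supposed result therefore supports the conclusion that β-actin expressed from its own locus associates with both profilin and cofilin, and this can reasonably be extended to ordinary HT1080 cells. The conclusion is qualitative: co-immunoprecipitation does not measure the fraction bound in living cells, prove direct contact by itself, or show that both partners occupy the same complex.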